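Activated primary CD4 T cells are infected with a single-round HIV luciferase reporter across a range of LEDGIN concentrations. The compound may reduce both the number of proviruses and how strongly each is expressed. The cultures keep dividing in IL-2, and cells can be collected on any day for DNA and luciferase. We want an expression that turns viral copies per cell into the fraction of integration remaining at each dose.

Take the integration curve from day 3, using nested Alu-LTR qPCR normalized to a single-copy gene so that unintegrated DNA is excluded.

To see why, let I(d,t) be integrated copies per cell at dose d and day t. A later count is the early count multiplied by retention, R(d) = I(d,7)/I(d,3). Dividing by vehicle gives:

I(d,7)/I(0,7) = [I(d,3)/I(0,3)] × [R(d)/R(0)].

The first bracket is the quantity we want. The second equals one only if all cultures retain proviruses equally. However, cells expressing the reporter appear to be outgrown, while cells with silent proviruses persist. Vehicle cultures therefore lose more copies per cell, and the second bracket rises with dose. Waiting a week for unintegrated DNA to clear can thus flatten or invert the curve, even with an integration-specific assay.

Fit I(d,3)/I(0,3), then repeat the assay on the same cultures around day 7 to calculate R(d)/R(0). If it rises with dose, read late counts as persisting proviruses. Outgrowth is inferred from few donors, and day 3 may already include some selection, so add neighboring days when precision matters.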